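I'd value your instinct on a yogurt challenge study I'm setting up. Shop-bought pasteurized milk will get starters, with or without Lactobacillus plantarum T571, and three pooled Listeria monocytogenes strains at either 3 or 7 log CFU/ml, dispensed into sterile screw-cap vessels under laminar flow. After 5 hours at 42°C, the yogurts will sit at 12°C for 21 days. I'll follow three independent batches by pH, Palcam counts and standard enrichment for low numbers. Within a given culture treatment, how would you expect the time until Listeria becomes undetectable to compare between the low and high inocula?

I first ask what differs between the two arms besides starting numbers. Could 7 log of Listeria alter acidification? The starters should quickly dominate at 42°C, so I expect similar acid exposure, and the pH readings will show this.

Stray Listeria from the milk or handling wouldn't cancel between arms, since a few cells matter more once counts are low. But to reverse the order, they would need to outlast millions of added cells per millilitre. With pasteurized milk, sterile closed vessels and laminar flow, contamination is unlikely, and any newcomers would face the same acid. I can dismiss that.

That leaves the distance to the detection limit. If enrichment detects about one cell in 25 g, the low inoculum must fall roughly 4.5 logs and the high one roughly 8.5, plus any growth early in fermentation. The larger population also contains more acid-tolerant cells, which would lengthen its tail.

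I therefore expect the low inoculum to become undetectable sooner within either culture treatment. The high inoculum should take substantially longer and may well remain enrichment-positive on day 21, even with blank Palcam plates, in which case I would report its clearance time as more than 21 days.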